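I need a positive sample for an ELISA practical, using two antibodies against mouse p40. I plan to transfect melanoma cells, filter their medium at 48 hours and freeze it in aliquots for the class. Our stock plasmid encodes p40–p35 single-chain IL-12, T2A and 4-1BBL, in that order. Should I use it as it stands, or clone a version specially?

The T2A tail might seem a threat to detection, but it sits on p35 and your antibodies bind p40. The layout does resemble a troublesome one, with a secreted product translated ahead of a type II membrane protein. That can nearly erase surface display, possibly by disturbing membrane insertion, so anyone needing 4-1BBL on the cells should encode it first.

For this to spoil an experiment, however, something must depend on the displayed ligand. Your students will receive only filtered medium and measure only the cytokine, which this order secretes well.

Use the stock plasmid. Harvest as planned, dilute the medium into the range of the standard curve, and freeze your aliquots.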